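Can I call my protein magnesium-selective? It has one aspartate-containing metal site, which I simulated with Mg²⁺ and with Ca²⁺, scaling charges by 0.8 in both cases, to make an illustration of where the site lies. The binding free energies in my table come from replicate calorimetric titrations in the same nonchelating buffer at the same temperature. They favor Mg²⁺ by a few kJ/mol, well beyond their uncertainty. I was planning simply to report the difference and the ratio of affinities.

Yes, report it as planned. A magnesium preference of this size is suspect when it is calculated from simulations that scale both ions by 0.8, because that factor can make calcium bind carboxylates too weakly. Each ion then needs its own acetate calibration.

Your free energies come from calorimetry, however, and the simulations supplied only a picture. The scaling factor never entered your numbers. Take ΔΔG° = ΔG°(Mg) − ΔG°(Ca), calculate the association constant ratio as KMg/KCa = exp(−ΔΔG°/RT), and give the propagated uncertainty along with your buffer and temperature.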